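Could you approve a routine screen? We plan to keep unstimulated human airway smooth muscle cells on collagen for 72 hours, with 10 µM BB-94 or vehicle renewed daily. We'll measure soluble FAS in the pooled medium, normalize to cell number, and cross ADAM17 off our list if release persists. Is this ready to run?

Not quite, because you would be eliminating a candidate on the strength of nothing happening. A treatment that fails to stop its target gives the same result as a target that doesn't matter.

In vascular smooth muscle cells, BB-94 and GM6001 leave multi-day FAS shedding largely intact, even at high doses renewed daily, although it depends substantially on ADAM17. Nobody knows why. For airway cells this is only a suspicion, but you could cross off the right enzyme.

Let stable knockdown decide. Use two independent lentiviral ADAM17 shRNAs and a non-targeting control, and blot for depletion at both ends of the 72-hour collection. Alongside, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, checking caspase-3 for cell death. Inhibition by TIMP-3 alone would fit ADAM17. Keep the enzyme on your list if both shRNAs lower release, whatever BB-94 does.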